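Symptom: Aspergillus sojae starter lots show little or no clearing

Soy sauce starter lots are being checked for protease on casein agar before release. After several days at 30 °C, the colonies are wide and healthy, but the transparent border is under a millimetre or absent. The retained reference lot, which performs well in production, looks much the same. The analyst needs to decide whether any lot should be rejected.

Likely cause: The mould may be spreading over the digested agar as quickly as it forms. Reject nothing on these readings. Checking the plates sooner may not help, since young colonies have released little enzyme.

Remedy: Stop growth with cold and give the secreted protease time to digest beyond the colony.

1. Pour replicate plates to one depth, using the same nitrogen source throughout. Leave out nitrate, which can suppress a weak producer's halo.
2. Spot about 1,000 conidia per plate, including the reference lot. Keep one plate uninoculated.
3. Incubate for 3 days at 30 °C, then trace the colony outlines and take photographs.
4. Wrap the plates against drying and keep them at 4 °C for 7 days. This is the essential change, because diffusion and slow proteolysis continue after the colony stops.
5. On day 10, flood the casein agar with 0.4 M trichloroacetic acid to precipitate intact protein and end the assay. The acid is corrosive, so wear gloves and goggles.
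6. Measure colony diameter C and outer clearing diameter H. Report both, with halo width (H − C)/2.

Checks: Support for these timings is limited, so photograph a pilot set during refrigeration. Colonies should remain within their outlines, the reference should clear beyond its edge, and the blank should stay opaque. If too little free agar remains, shorten the warm phase, then apply one schedule to all lots. If the mould keeps spreading at 4 °C, this remedy is unsuitable.

If a lot still looks negative: Try skim milk agar, since a weak producer may clear milk but not pure casein. Before rejecting the lot, assay its culture supernatant at process pH and temperature. Chilled plates may favour enzymes that diffuse easily or work in the cold, and they may not reflect performance in koji.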